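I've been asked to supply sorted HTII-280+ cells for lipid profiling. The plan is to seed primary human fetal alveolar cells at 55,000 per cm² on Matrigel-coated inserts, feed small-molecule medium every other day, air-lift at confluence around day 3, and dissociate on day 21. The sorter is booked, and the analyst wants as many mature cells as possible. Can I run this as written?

I notice that we change conditions when the surface is covered, although the thing I'm harvesting is a minority within that cover. Where multiplying and maturing favour different conditions, switching before a population has built up can leave it small, however complete the culture looks.

Here the switch is the airlift. The sheet that closes first is type I-like, and type II cells collect on it afterwards, possibly using it as a niche. On day 3 most of my harvest wouldn't exist yet, so I'd reach the sorter short of material and might blame the dissociation.

These type II cells accumulate better submerged, and lifting at confluence leaves fewer. I'll keep both chambers filled until day 14, remove the apical medium, and allow seven days in air for junctions and surfactant production to mature. That still meets the day 21 booking. Since the timings come from one laboratory, I'll first stain submerged inserts from our lot on days 3, 7, 14 and 21, and adjust the lift to where the HTII-280+ percentage levels off.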